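An old pika dropping can look fresh enough to mark an empty plot as inhabited. The slip is uncommon, but surveys offer thousands of chances to make it, and accepting every sign tends to exaggerate how much ground is occupied.

Malaria geneticists face similar arithmetic. Some knockouts fail for purely technical reasons, so calling every unobtainable mutant lethal overcounts essential genes. Each field needs to know how often its method reports something when nothing is there.

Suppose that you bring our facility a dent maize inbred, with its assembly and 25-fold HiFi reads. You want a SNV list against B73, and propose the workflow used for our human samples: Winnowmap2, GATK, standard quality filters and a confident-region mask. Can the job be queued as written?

This workflow accepts millions of observations with no measure of its false alarms, and even infrequent mistakes could fill the output. Your misleading signs are reads from DNA that B73 doesn't contain. They map confidently to similar repeats in the scored regions, padding the list and potentially doing more harm than polyploidy would. Simulated reads of known origin can expose them, much as known dispensable genes expose technical failures.

We would amend the job first. Switch to minimap2, because the tie seen in humans appears, from limited plant data, to become an F1 deficit for Winnowmap2. Then request simulations from your assembly at 10-fold and 30-fold coverage, through both aligners. We will rerun them using only reads derived mostly from one-to-one regions. If precision rises, try a closer reference and benchmark afresh.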